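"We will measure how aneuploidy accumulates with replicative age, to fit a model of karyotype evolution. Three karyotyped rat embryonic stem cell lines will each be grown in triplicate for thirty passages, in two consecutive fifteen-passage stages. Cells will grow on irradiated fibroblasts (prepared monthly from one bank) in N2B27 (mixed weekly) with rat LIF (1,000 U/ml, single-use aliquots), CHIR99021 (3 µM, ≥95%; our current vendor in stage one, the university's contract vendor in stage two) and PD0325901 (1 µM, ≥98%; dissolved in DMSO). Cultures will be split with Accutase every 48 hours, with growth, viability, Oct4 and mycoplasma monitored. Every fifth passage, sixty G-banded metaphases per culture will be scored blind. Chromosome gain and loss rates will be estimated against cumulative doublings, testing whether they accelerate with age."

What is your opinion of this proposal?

Your test for acceleration compares late passages with early ones, so it depends on the culture conditions being equally likely to cause missegregation throughout. Several inputs change over the sixty days. Weekly medium batches should mostly add scatter, and single-use LIF aliquots limit loss of activity. Monthly feeder preparations could shift somewhat, but they share one bank, and any stray irradiated metaphases should be recognisable by their damage. Selection could make aneuploid cells accumulate faster without any change in error rate, although that is something your model can examine using the growth data and recurrent karyotypes.

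The CHIR99021 supply is harder to dismiss, because the vendor changes exactly where young cultures become old ones. GSK3 inhibition affects spindle behaviour and chromosome alignment, and rat embryonic stem cells are sensitive to its strength, with 3 µM already near the range that promotes differentiation. Two products labelled at least 95% pure can differ in active content and in the identity of their impurities. A modest difference could therefore alter either missegregation or the advantage enjoyed by particular aneuploid clones.

All nine cultures would experience that change together, so agreement among lines would not expose it. Normal Oct4 and viability would not exclude a mitotic effect, and plotting against doublings corrects only for the number of divisions. With three sampling points per stage, a step in rate after passage fifteen would be very difficult to distinguish from gradual acceleration. A step downward could equally conceal a real age effect.

I would run the study with one change: reserve a single lot of CHIR99021, from either vendor, for all thirty passages, and store it as frozen aliquots. I cannot say that the two products would actually behave differently, but I am confident that the present design risks confusing such a difference with the very effect you want to measure.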